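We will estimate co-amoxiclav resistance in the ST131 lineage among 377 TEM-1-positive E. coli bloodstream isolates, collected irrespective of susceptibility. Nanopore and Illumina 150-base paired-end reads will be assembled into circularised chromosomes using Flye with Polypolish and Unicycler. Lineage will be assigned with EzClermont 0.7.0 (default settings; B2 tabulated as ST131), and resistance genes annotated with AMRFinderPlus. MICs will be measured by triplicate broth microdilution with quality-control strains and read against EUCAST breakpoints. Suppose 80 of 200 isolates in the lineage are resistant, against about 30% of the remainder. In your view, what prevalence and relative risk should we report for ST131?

Let's put the counts on the board. We have 80 of 200 resistant, or 40%, against about 53 of 177, or 30%, giving a relative risk of about 1.33. Now we need to ask who those 200 are.

EzClermont uses only a few markers, so could it misplace enough isolates to matter? With complete assemblies, we would expect errors of roughly a few percent at most. Swapping ten isolates between groups whose resistance differs by ten points moves about one resistant isolate, or half a percentage point. We can set that aside.

Tabulating B2 as ST131 is a much larger problem. EzClermont identifies phylogroups, and B2 also includes ST73, ST95, ST12 and ST127, which are familiar bloodstream lineages. As a rough estimate, ST131 might make up a third to a half of B2 here, so 100 or more of our 200 could be mislabelled even with perfect phylogrouping. Selecting for TEM-1 doesn't remove them, since it is widespread across lineages.

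Suppose, for illustration, that 80 are really ST131. If resistance is uniform across B2, we have 32 of 80 against 101 of 297, a relative risk of about 1.2. If the other B2 isolates are instead 30% resistant, ST131 has 44 of 80, or 55%, against 89 of 297, a relative risk of about 1.8. Both fit exactly the same totals.

So we cannot report either figure for ST131 yet. The 40% prevalence (95% interval roughly 33 to 47%) and relative risk of 1.33 (roughly 1.0 to 1.8) describe B2 versus non-B2 among TEM-1-positive bloodstream isolates. We should run Achtman seven-locus MLST on the existing assemblies and recalculate for true ST131, moving the other B2 isolates into the comparison group. That needs no new sequencing or MICs.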